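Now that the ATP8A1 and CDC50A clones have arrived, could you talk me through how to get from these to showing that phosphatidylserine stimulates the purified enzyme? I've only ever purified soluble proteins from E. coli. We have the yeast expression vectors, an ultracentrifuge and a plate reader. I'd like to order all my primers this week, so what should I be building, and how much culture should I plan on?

Coexpress both subunits in S. cerevisiae, purify the complex in detergent, and measure ATPase activity with and without PS.

- Build ATP8A1 with a TEV-cleavable biotin acceptor tag, plus His-tagged CDC50A. Order primers for an inactive control too, changing the DGET glutamate to glutamine, as phosphorylation-site aspartate mutants can express poorly.
- Blot 50 mL galactose inductions for both subunits, then plan on 3 to 6 L per construct.
- Break cells with glass beads, clear debris, and pellet membranes at 100,000 g for an hour. Solubilise in 1% DDM, bind to streptavidin resin, and elute with TEV, keeping everything cold with 20% glycerol and 0.05% DDM.
- Follow NADH-coupled activity at 340 nm with 1 mM MgATP, titrating POPS against POPC at constant total lipid. Only wild type should respond, and vanadate should block it.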